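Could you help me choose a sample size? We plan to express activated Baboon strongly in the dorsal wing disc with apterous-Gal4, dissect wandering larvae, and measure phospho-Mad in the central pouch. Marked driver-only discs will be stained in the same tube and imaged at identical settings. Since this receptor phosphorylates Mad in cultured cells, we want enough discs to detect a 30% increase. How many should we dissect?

Variation between staining batches is the usual worry, but your shared tube takes care of that. I am more concerned that you are adding a signalling protein where a relative already makes your readout, while the partners they both need stay fixed.

When two users depend on one limited resource, strengthening either can displace the other. In cell-free protein synthesis, natural transfer RNAs can take over codons intended for laboratory-made ones, probably because their chemical modifications make them better competitors.

In the central pouch, Thickveins generates phospho-Mad with the type II receptor Punt, which Baboon also uses. Baboon happens to offer little in return, because its preferred substrate, dSmad2, keeps it from phosphorylating Mad here. A test designed only for an increase could therefore report "no effect" however many discs you dissect.

Expect activated Baboon to push phospho-Mad below normal, probably by drawing Punt away from Thickveins. Predict the surviving endogenous signal and Baboon's direct output separately, and run a pilot before fixing numbers. Include driver alone, Baboon, Punt, and Baboon plus Punt. Score the bright centre for loss and the dim flanks for gain, with the ventral pouch as your staining reference. Signal restored by Punt, even beyond normal, supports titration, although Punt might also boost Baboon itself. Then use the pilot's disc-to-disc variation to size a two-sided comparison for each region.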